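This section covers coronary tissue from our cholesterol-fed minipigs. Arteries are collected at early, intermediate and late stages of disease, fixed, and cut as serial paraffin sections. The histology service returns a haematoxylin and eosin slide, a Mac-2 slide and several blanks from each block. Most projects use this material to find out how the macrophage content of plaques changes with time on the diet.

1. Measure total macrophages with a pig-validated broad marker, such as CD68. Mac-2 detects only the galectin-3-positive subset, whose share can fall as plaques mature, mimicking macrophage loss.
2. Co-label galectin-3 and nuclei, counting entire plaques in three to five sections per animal to avoid selective sampling.
3. Report double-positive cells divided by all broad-marker-positive cells separately, because this reflects phenotype.
4. Accept Mac-2 alone only if that fraction proves high and similar across stages. The evidence comes from other species, so check it in your pigs.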